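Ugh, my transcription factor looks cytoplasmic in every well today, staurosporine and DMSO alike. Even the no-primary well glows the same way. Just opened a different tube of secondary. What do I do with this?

The new secondary is the likely culprit, since the glow appears without primary. Don't score localization from this plate.

Check the tube's target species, fluorophore and stock concentration, as it may simply be too concentrated. Spin it at about 12,000 g for 10 minutes to remove aggregates. On spare fixed wells, compare 1:500, 1:1,000 and 1:2,000 against the old tube or a borrowed one, with and without primary. Block with 5% serum from the secondary's host.

Include a well with neither antibody. If that glows too, suspect autofluorescence and use fresh fixative. If only the new secondary gives background at every useful dilution, replace it.

Extra PBS washes with 0.1% Tween 20 might rescue today's plate, but trust it only if the no-primary well goes dark.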